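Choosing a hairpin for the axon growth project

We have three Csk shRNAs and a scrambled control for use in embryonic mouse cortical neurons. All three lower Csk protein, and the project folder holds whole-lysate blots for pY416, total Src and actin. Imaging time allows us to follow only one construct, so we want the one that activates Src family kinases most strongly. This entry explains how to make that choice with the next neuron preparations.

Rank the hairpins by pY416 in a surface-biotin pull-down relative to its input. Csk restrains these kinases at the plasma membrane, and unaffected kinase elsewhere probably dilutes the response. The existing blots could therefore make an effective hairpin look inactive.

1. Process each knockdown beside a scrambled culture about two days after transfection and plating, so that preparation differences cancel.
2. Rock intact cells in PBS with 0.5 mg/mL sulfo-NHS-biotin for 30 minutes at 4°C. This impermeant reagent labels surface proteins.
3. Wash twice with 50 mM glycine in PBS to quench it.
4. Scrape into 20 mM Tris pH 7.5, 150 mM NaCl and 1% Triton X-100 with EDTA-free protease and phosphatase inhibitors. **Do not lyse in SDS.** The kinases carry no biotin and must stay attached to labeled partners.
5. Leave on ice for one hour, sonicate, and clear debris at 5,000 × g for five minutes at 4°C. Save some supernatant as the input reference.
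6. Capture the remainder on streptavidin-Sepharose for one hour at 4°C. Wash thoroughly in 50 mM Tris, 150 mM NaCl and 2 M urea to reduce background.
7. Boil beads and inputs for five minutes in SDS sample buffer with 100 mM DTT. Blot pY416 on one membrane, using constant proportions and unsaturated loads so that signals are comparable.
8. Calculate R = pull-down pY416 / input pY416. Divide each knockdown R by its control R and test against one with a one-sample t test, setting replicate numbers from a pilot. Report both signals too, since cell-wide activation can leave R unchanged.
9. Check background without biotin, leakage with a cytosolic marker, capture with a streptavidin blot, and recruitment with total Src and Fyn. Avoid normalizing to L1-CAM or N-cadherin, whose surface levels can rise.

The assay sees only surface-associated kinase and cannot separate Src from Fyn. Its supporting evidence is narrow, so confirm that the ranking repeats before committing.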